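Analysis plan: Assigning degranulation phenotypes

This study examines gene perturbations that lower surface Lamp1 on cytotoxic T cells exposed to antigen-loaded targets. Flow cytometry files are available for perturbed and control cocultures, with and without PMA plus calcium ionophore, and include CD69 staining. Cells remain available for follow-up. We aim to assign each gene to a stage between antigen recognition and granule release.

A quick classification would label every unrescued, CD69-normal perturbation an exocytosis defect, thereby misfiling adhesion genes. Bypassing the TCR leaves the need for integrin contact in place.

We will therefore add unstimulated and drugs-only wells, and compute Lamp1(drugs + targets) − Lamp1(drugs). Selective loss of this quantity will trigger conjugation, adhesion and integrin tension assays before any granule assignment. Reduced drugs-only staining will support a secretory assignment only when controls are well above baseline. Because published findings are inconsistent, we will validate the contact requirement locally by blocking LFA-1.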